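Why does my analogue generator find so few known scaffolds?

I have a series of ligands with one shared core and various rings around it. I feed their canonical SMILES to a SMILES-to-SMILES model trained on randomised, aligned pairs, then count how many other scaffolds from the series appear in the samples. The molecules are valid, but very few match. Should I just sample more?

First rewrite each input so that the core comes first. Aligned pairs often begin alike, so a left-to-right model probably learns to copy early atoms and edit later ones. Canonical strings often start in a substituent, protecting the wrong part. Shuffle the atom numbering, write non-canonical SMILES, and keep one that completes the core earliest. If possible, force those opening core tokens as the decoder's prefix, leaving variable positions open. Sampled recall may rise severalfold, but evidence is limited, so compare core retention and recall on a few ligands.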